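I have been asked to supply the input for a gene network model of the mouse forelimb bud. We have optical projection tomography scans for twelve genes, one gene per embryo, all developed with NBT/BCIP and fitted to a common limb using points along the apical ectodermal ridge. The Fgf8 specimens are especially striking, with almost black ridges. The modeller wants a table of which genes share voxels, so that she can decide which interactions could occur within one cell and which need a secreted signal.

Each map comes from two images: transmitted light records the stain, and autofluorescence records the anatomy that guides the warp. Dense precipitate blocks autofluorescence, so those black ridges will be missing from the anatomy just where the landmarks belong. I might have guessed that this would push Fgf8 outward and leave a gap. In practice, ridge signal lands in the mesenchyme. A simple voxel table would therefore turn signalling between tissues into regulation within a cell.

I will inspect the unwarped anatomy for holes and flag overlaps beside them as probably artefactual. Taking a median will not rescue these, because the replicates share the error. Broad domains can still go to the modeller.

For strong ridge genes, I will request new specimens detected with a peroxidase-linked antibody and fluorescent tyramide, without glutaraldehyde. That should reduce the overlap, although warping still cannot reliably separate touching layers. The error has no established size, so I will map known ridge-only and mesenchyme-only markers and enter any overlap as shallow as theirs as unresolved. Pairs that the model depends on will need double labelling.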